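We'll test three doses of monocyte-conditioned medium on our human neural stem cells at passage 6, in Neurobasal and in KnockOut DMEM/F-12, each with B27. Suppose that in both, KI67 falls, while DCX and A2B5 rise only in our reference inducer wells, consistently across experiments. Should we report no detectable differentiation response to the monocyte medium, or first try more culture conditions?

A negative from cultured cells raises the question of whether they could have responded at all. Medium and culture age can suppress one response selectively: Neurobasal/B27 can obscure differentiation despite reduced proliferation, and prolonged passaging can erase the glial increase.

That explanation requires an assay in which the markers are held back. Yours would use young cells, include the base that can reveal the response, and show both markers rising with an inducer in each medium. Those are the conditions under which a null is credible.

Go ahead and report it. Say that proliferation fell without a detectable rise in early differentiation markers in this line at these doses, and show the confidence intervals beside the inducer results.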